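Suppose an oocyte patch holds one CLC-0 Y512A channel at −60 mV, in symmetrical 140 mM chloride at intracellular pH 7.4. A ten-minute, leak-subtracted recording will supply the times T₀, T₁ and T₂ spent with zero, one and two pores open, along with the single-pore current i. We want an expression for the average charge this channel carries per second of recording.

The three levels carry currents of 0, i and 2i, so the charge transferred is Q = i(T₁ + 2T₂). Dividing by elapsed time gives the mean current, I = i(T₁ + 2T₂)/(T₀ + T₁ + T₂).

In Y512A, T₀ includes extra closures of both pores, some brief enough to resemble fast gating. They bias estimates of the fast gate alone, for which excluding closures over 50 ms is a workable remedy. Charge per second of recording, however, depends on every closure, whatever its origin. Apply the formula to the uncut record.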